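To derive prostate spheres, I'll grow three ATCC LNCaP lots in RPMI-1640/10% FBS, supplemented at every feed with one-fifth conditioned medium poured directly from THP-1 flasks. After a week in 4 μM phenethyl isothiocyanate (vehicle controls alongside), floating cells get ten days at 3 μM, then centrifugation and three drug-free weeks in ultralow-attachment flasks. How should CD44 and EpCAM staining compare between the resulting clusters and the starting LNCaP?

The step that matters most is pouring medium directly from the THP-1 flasks. THP-1 cells grow in suspension, so without clarification you add live leukaemia cells at every feed. At ordinary culture densities, a one-fifth addition could deliver roughly 100,000 cells per mL, into a medium in which they thrive.

Your selection then favours them. Collecting floaters discards healthy adherent LNCaP and keeps THP-1 alongside detached, often dying, LNCaP. The isothiocyanate may kill many THP-1 cells, but it would have to eliminate them despite repeated reseeding. Centrifugation pellets the survivors, and three drug-free weeks let them expand. All three LNCaP lots would share the problem, and the vehicle flasks should also fill with floaters.

I would expect the clusters to be largely THP-1, staining CD44-positive and EpCAM-negative, whereas the starting LNCaP will be EpCAM-high with little or no CD44. That could look like a stem-like or mesenchymal conversion, but it would reflect replacement of one line by another. Spin the conditioned medium and pass it through a 0.2 μm filter, then incubate some alone to confirm that nothing grows. Check any clusters by CD45 staining and STR profiling before calling them prostate spheres.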